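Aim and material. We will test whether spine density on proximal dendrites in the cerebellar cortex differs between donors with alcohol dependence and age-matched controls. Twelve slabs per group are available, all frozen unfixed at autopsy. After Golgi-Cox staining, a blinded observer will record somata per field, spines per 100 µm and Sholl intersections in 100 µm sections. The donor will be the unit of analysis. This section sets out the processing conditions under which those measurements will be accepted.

Counts from thawed, unfixed brain depend on how much tissue survives its own enzymes during staining. Routine room-temperature incubation could hide about three quarters of the otherwise visible neurons and make decay look like spine loss. All slabs will therefore be trimmed to 3 mm and impregnated in darkness in an ice-water bath for 30 days, with chilled solution renewed on days 1, 8, 15, 22 and 28. We accept some loss of distal dendritic filling. Because supporting evidence is sparse, we will first compare cold and warm staining on adjacent spare pieces.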